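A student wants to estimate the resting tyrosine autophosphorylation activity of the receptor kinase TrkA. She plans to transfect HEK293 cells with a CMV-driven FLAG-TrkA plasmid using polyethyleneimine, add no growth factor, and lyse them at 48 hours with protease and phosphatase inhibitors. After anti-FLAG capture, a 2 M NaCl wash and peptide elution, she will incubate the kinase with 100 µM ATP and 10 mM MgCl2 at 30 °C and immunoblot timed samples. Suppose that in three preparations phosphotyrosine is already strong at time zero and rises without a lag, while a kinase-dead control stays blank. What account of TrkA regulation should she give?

Let's start with what the receptor experiences before lysis. Resting TrkA is restrained by its unphosphorylated activation loop, and NGF relieves this by bringing receptors together so that they phosphorylate each other. Crowding can do the same. As rough estimates, a neuron-like cell carries thousands to tens of thousands of receptors, while CMV-driven transient expression can give a million or more. That is around a hundred times the encounter rate per receptor, including in internal membranes, with no matching rise in phosphatases.

Now we compare the clocks. The receptor spends a day or more at high density with millimolar ATP, while activation-loop phosphorylation takes roughly seconds to minutes. Activation therefore has ample time to happen before her assay starts. Phosphatase inhibitors then preserve it, and 2 M salt cannot remove covalent phosphate. Any lag caused by initial activation would already be over, and the further rise could reflect active molecules filling remaining sites or phosphorylating their neighbours.

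Could a contaminating kinase be responsible instead? It would have to survive the salt wash and supply much of the signal, and it should also label kinase-dead TrkA. The blank control argues strongly against that. It shows that the signal requires TrkA activity, but says nothing about whether that TrkA was resting.

We should therefore tell her that she has most likely purified TrkA already activated by overexpression. The data support ligand-independent activation at high receptor density, but neither constitutive activity at normal levels nor a lack of autoinhibition. To estimate resting activity, she should use endogenous or low, inducible expression, with and without NGF, and check activation-loop Y674/Y675 phosphorylation at lysis. She can also dephosphorylate the purified receptor, remove the phosphatase and repeat the time course at several concentrations. We would expect a slower start, probably with a lag that shortens as concentration rises.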